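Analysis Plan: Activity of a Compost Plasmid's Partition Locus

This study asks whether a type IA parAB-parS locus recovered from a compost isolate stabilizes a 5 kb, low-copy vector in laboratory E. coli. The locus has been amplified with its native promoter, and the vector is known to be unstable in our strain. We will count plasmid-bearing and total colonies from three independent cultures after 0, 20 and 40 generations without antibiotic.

We will put lacIq on the backbone and enclose the locus between two lac operators, keeping replication, marker and reporter genes outside. Without this protection, ParB may spread from parS and silence those genes, concealing real stabilization. Operators need the overproduced LacI to block it, so host repressor will not suffice and IPTG will be excluded. Activity will be judged by retention relative to the empty lacIq vector. Because the barrier is not widely validated, both plasmids will also be tested without lacIq. Improvement confined to the lacIq pair will point to interference from spreading.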